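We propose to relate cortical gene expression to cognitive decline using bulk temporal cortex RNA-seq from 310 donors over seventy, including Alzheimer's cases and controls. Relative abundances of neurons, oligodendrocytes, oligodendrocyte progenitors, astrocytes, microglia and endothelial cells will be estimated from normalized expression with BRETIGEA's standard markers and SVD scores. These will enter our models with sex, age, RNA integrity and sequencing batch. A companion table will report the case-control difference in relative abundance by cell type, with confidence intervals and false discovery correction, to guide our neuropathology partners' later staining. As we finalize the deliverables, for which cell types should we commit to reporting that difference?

The natural commitment is all six, since BRETIGEA returns six scores and 310 donors should give useful precision. I would anticipate lower neuronal scores and higher astrocyte and microglial scores in Alzheimer's cases. The scores are relative, but the table says so, and the models account for RNA integrity and batch.

Could a score look precise without tracking its cell type? SVD extracts the dominant shared variation among the markers, whatever its cause. It measures abundance only when differences in that population make those genes rise and fall together. Neurons, oligodendrocytes and astrocytes contribute plenty of RNA and have strong signatures. Microglia and endothelial cells are scarcer, but their distinct lineages give them many transcripts that neighboring cells barely express. Activation will color the glial scores, though they should still be useful leads for staining.

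Oligodendrocyte progenitors have neither advantage. They make up a small share of cortical cells, and beyond a few genes such as PDGFRA, many of their enriched transcripts are also expressed by neurons, astrocytes or mature oligodendrocytes. A gene can be highly enriched per progenitor while most of its bulk RNA comes from those other cells. The leading component could therefore follow neuronal loss or gliosis and produce a convincing case-control difference under the wrong label. Neither a large sample nor false discovery correction would expose that. This matters less for a nuisance covariate than for a result that sends partners to stain tissue.

I am fairly confident that the progenitor score is the least trustworthy, although I cannot tell how badly it will behave in this cohort. I would commit to reporting differences for five types: neurons, oligodendrocytes, astrocytes, microglia and endothelial cells. The progenitor score can remain an adjustment term, but I would leave it out of the promised abundance table.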